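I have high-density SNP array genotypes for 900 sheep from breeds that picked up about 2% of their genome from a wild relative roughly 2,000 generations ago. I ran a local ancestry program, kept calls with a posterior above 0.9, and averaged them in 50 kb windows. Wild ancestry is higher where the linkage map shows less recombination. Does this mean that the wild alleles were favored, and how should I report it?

Reporting favorable selection could credit the sheep with a pattern made by your software. Your tracts average about 1/2,000 Morgans, or tens of kilobases. Where recombination is low, they stretch across more array markers and are easier to call, which pushes the correlation negative. Having 900 animals cannot restore tracts missed in all of them.

Run two more callers, and build maps from both mean posteriors and several cutoffs. Put these and recombination on an even grid, then apply a maximal overlap Haar wavelet transform per chromosome to separate the scales that windows mix. At each scale, correlate the coefficients between callers first, weighting chromosomes by length and jackknifing over them. Expect weak agreement at tens to hundreds of kilobases, and good agreement perhaps only beyond several megabases. Evidence for that boundary is thin, so locate your own.

Then correlate each map with recombination, interpreting only scales where callers and cutoffs agree. Favorable selection remains possible, but I would report a negative fine-scale value as a suspected artifact, since callers can share this bias.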